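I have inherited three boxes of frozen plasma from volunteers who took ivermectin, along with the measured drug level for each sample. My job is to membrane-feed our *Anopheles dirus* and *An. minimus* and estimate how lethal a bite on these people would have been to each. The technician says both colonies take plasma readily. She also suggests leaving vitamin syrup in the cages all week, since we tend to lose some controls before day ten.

Willing feeders do not make plasma a fair stand-in for blood. At the same drug level, I would see too little killing in *An. dirus* and too much in *An. minimus*. My drug-free cups would give no warning, and a common correction would worsen one estimate.

I will therefore mix 55 parts plasma with 45 parts fresh, compatible packed red cells and record the dose as 0.55 times the plasma level. I cannot yet assume that this behaves like fresh blood. Before spending the samples, I will spike both kinds of meal to identical, partly lethal concentrations and compare them in each colony.

A week of vitamins could push the *An. dirus* LC50 up by roughly two thirds. My adults will get 5% syrup with 5% sucrose for their first 48 hours only, then 10% sucrose. They will feed at 5–7 days old, after 16–20 hours on water, and have 10% sucrose during scoring. That should avoid most of the shift. The survival gain is less certain, so I will keep some cohort mates on sucrose alone and compare both control deaths and LC50s.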